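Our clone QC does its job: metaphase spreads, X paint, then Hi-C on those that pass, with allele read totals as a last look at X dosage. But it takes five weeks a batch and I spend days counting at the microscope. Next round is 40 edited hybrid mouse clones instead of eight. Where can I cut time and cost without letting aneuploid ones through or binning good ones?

I'd screen all 40 by shallow whole-genome sequencing and keep microscopy and Hi-C for the finalists. Genotype the edit first, freeze each clone, and extract DNA from the same harvest. About 2 to 5 million read pairs each, in one pool with the parent, is enough to call copy number in 1 Mb bins with QDNAseq. Map to an N-masked genome and sum strain SNP counts per chromosome, which also catches loss of one homolog with duplication of the other. Allow one to two weeks, depending on the queue.

Sequencing misses pure tetraploidy, so add a propidium iodide flow run against a known diploid. It also misses balanced rearrangements and mosaicism below roughly 10 to 20%, so count 20 to 30 spreads on the few clones you'll use, with X paint where the result is ambiguous.

Drop Hi-C totals as a dosage criterion. Cis pairs can inflate the inactive X, more so if an edit alters its folding, so a good clone could get binned even after dividing by the parent. For a last look in clones with a fixed inactive X, use only interchromosomal pairs and divide the X allele ratio by the autosomal one, though this may miss low-level mosaicism. Judge the sequencing calls against the parent, and retest borderline clones before discarding them.

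If sequencing is slow locally, a MiniMUGA SNP array is a good outsourced alternative. Droplet digital PCR for X and commonly gained chromosomes, such as 8 and 11 in ES cells, gives a cull in a day or two but sees only what you target.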